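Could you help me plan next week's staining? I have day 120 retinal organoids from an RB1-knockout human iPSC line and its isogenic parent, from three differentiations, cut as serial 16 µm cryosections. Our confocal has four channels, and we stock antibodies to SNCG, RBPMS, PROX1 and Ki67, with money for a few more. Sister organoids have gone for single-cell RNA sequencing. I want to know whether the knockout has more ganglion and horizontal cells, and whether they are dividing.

Buy a cone-lineage antibody first, and put it on every section you count. Proliferating cone precursors in RB1-null organoids also stain for SNCG and PROX1, so those markers with Ki67 can suggest expanding neurons even when their share is shrinking. A second neuronal marker may label the same cells, and mapping tumor on the next section cannot identify individual cells.

1. Pilot RXRγ as the cone marker. It also labels some normal ganglion cells, so if it removes neurons in the parental line, try CRX or OTX2. Confirm that your choice labels the knockout's tumor cells.

2. Give your four channels to DAPI, Ki67, the cone marker and one lineage marker. Use SNCG or RBPMS for ganglion cells, and PROX1 or LHX1 for horizontal cells.

3. Collect z-stacks and trace cytoplasmic signal to its own nucleus. Call lineage-positive, cone-negative cells candidate neurons, and list double-positive cells separately as cone-like. Record Ki67 for both classes.

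4. For each antibody and genotype, calculate contamination as double-positive cells divided by all lineage-positive cells. Favor antibodies with low values. RBPMS and LHX1 may be cleaner, but need this test too.

5. Calculate the cycling fraction as Ki67-positive candidates divided by all candidates. Estimate numbers per organoid as well, since tumor growth alone lowers percentages.

6. Note each cell's position. Ganglion cells mostly sit basally, so apical SNCG staining is a warning.

7. If cycling candidates remain, run a further panel containing VSX2. Progenitors also accumulate and can express PROX1.

8. Remove doublets from the sequencing data and annotate clusters using many genes. If sequencing and staining disagree, look for SNCG and PROX1 in the proliferating cone cluster.

This scheme has not been benchmarked, so rely on your own controls and contamination values. If you find fewer neurons, the counts will not distinguish blocked differentiation from earlier death.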